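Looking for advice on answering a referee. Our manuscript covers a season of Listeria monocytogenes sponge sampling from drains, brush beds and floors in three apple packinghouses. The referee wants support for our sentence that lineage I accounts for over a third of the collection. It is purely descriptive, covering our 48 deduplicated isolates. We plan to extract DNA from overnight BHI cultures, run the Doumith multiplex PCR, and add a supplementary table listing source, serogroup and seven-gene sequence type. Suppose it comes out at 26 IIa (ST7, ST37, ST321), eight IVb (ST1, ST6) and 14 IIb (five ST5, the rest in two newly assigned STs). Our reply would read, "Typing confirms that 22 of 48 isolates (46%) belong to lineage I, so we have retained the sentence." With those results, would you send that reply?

The arithmetic holds, and the usual correspondence places serogroups IIb and IVb in lineage I and IIa in lineage II. Repeated recovery of resident strains could distort a prevalence estimate, but the sentence describes only this deduplicated collection, so neither that nor the small number of packinghouses undermines it.

What matters more is that the Doumith PCR detects serogroup markers, which are a proxy for ancestry. Serotype 4b, for example, also occurs in lineage III. That concern disappears for the eight IVb isolates, because ST1 and ST6 are established lineage I types. The five ST5 isolates are equally secure, and ST7, ST37 and ST321 all belong to lineage II.

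The other nine IIb isolates lack that independent support. A newly assigned ST number says only that the allele combination has not been registered before, so their lineage rests on a profile of prs, which is common to the genus, and a single discriminating marker, ORF2819. They may well be close relatives of familiar lineage I clones, but there is a risk that a divergent strain carries that marker, and divergent environmental strains are also likely to receive new ST numbers. Because the nine represent just two genotypes, one wrong assignment could move several isolates at once.

That could change the conclusion. The established STs account for 13 of 48 isolates, or 27%, while exceeding a third requires 17. At least four of the nine must therefore belong to lineage I, so the claim the referee questioned depends on the least supported assignments. Resolving them requires no further bench work, since the seven gene sequences will already be in hand.

The sentence will probably survive, but the reply should not go out on that table alone. First place the concatenated sequences of the two new STs in a tree with references from all four lineages. If both fall clearly within lineage I, send the reply with that evidence added. Otherwise, recount and retain the sentence only if at least 17 isolates qualify.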